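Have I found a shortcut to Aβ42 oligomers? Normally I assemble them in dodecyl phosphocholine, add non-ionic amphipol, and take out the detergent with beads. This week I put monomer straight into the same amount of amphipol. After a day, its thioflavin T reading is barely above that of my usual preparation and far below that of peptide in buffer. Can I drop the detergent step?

Those similar readings may hide opposite outcomes. Amphipol can keep preformed oligomers free of fibrils, but monomer placed directly in it can fibrillize extensively with hardly any signal. The polymer may stick to the fibrils and exclude the dye, though nobody should treat that as proven.

Put both preparations, the aggregated buffer control and amphipol alone on negative-stain grids at the same age, and survey several areas of each by electron microscopy. If your shortcut sample is crowded with fibrils, it has failed despite the low reading. Keep the detergent step in the meantime.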